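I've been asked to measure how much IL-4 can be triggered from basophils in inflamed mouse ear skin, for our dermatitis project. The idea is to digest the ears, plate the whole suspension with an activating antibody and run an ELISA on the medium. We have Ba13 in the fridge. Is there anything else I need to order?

I need MAR-1 too. In collagenase-digested naive C57BL/6 lung, it induces IL-4 at 1 µg/mL, whereas equally dosed Ba13 leaves release at baseline. A blank with Ba13 alone could therefore mislead me. Labs get differing results, though, and skin may behave differently from lung, so this is a reason to check. I'll divide one ear digest among both antibodies at 1 µg/mL, a higher Ba13 dose and matched isotypes, and harvest after 3 hours. The project will use an antibody that lifts IL-4 clearly above its isotype.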